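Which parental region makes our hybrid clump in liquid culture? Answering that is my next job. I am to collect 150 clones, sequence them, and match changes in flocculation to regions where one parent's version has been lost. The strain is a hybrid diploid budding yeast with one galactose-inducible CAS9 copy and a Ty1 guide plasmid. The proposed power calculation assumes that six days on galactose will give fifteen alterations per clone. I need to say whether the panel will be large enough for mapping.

Clones of this yeast average about three alterations whether induction lasts hours or days. Days on galactose kill nearly all cells, and most survivors have lost CAS9. My 150 clones would therefore supply roughly 450 events, far short of the assumed 2,250. Some would be rearrangements of little use for this map, and many would involve the CAS9 chromosome.

I'll induce for 4 hours in liquid 2% galactose and plate on glucose, which keeps most cells alive with a similar yield each. Then I'll isolate derivatives without the guide plasmid for sequencing and flocculation tests. The power calculation must start from three events per clone, discounted for those that are uninformative. Any extra coverage will have to come from more clones.

My supervisor asks, "What makes them lose CAS9, and would a different explanation change your plan?"

The likely cause is that cutting removes the gene and so lets those cells escape, but selection of cells that lost it beforehand is also possible. Survival and yield favor the pulse under either account. I'll pulse, and size the panel from the corrected calculation.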